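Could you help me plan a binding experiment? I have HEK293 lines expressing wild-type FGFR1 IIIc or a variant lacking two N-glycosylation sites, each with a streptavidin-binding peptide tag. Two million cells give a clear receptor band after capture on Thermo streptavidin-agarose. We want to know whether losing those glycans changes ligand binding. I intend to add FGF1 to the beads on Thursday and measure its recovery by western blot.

Make one change before Thursday and use FGF2. Its greater positive charge makes it look like the stickier option, but FGF1 can adhere strongly to this very resin. That background would enter both lanes and could conceal a real effect of the glycans.

1. Prepare equal volumes of wild-type, variant and empty beads, washed in lysis buffer and then PBS.
2. Incubate each with 5 µg FGF2 for one hour at 4°C. You need no added heparin.
3. Wash in lysis buffer with 0.3% Nonidet P-40, followed by PBS.
4. Elute in Laemmli buffer and probe for ligand and receptor.
5. Inspect the empty lane first, since these conditions are not known to be optimal. Unless it is much fainter than wild type, adjust resin volume and wash number.
6. Subtract its FGF2 signal from each sample and divide by that sample's FGFR1 signal.

If the receptors match, repeat with less ligand, as 5 µg in 500 µL is roughly 600 nM and could saturate both. Check surface expression separately, because a receptor trapped inside cells can still bind after lysis.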